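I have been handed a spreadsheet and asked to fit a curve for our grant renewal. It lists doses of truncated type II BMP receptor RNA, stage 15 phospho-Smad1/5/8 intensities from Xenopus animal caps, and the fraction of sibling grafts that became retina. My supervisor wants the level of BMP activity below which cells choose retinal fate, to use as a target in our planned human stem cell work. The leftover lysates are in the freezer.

A BMP threshold only makes sense if BMP was the only thing changing. This receptor can also cut Activin/Nodal signaling at doses that leave considerable BMP activity, and inhibiting both boosts retina. My curve's steep part might mark where Smad2 fails.

So I need phospho-Smad2 before fitting anything. Provided the lysates contain phosphatase inhibitors, I'll load 20–75 µg and probe both phospho-Smads and their totals, alongside fresh caps treated with 100 µM SB431542. If totals are steady, I'll divide each phospho/loading value by its clutch's control value.

I'll stop the BMP-only fit where phospho-Smad2 leaves the control range. That might exclude every effective dose. Then I'll report a combined-pathway response and propose 10–20 µM dorsomorphin, monitored the same way. The literature is divided, which is another reason to check our material directly.

I also can't promise a human target. Keeping both pathways blocked can turn down eye-field genes in adherent human embryonic stem cells. I'll budget for measuring those genes and retina formation with and without Activin/Nodal inhibition.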